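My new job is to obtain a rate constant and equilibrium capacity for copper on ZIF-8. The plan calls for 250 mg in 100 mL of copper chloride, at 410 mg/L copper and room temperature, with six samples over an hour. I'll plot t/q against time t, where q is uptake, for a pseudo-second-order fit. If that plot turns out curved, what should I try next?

Before reaching for another equation, I should notice that this one can only describe accumulation, and that I'm using it on a solid that may not stay the same in water. If a sorbent converts into something that holds less, uptake goes up and then down. No choice of constants will make an ever-rising curve follow that.

Here, copper leaving the ZIF-8 would lower q in my last samples and bend t/q upward. I'd be tempted to drop those points and fit the tidy first half-hour. That would give a convincing line and too high a capacity, while discarding the evidence against both.

This material can overshoot, even in excess, with its plateau a fifth to a quarter under the 30-minute uptake. It probably binds copper weakly while its framework falls apart. Other groups don't consistently see this, and curvature alone wouldn't prove it, so my next move is to plot raw concentration against time. I'll repeat in triplicate, extending the series to 75, 90 and 120 minutes and to 6 and 24 hours, with immediate filtration. I'll also compare diffraction patterns before and after, and weigh and digest the recovered solid to balance copper and zinc. If dissolved copper climbs from a minimum by more than the scatter, I'll abandon the fitted constants, take the capacity directly from the late plateau, and report the peak separately with its time.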